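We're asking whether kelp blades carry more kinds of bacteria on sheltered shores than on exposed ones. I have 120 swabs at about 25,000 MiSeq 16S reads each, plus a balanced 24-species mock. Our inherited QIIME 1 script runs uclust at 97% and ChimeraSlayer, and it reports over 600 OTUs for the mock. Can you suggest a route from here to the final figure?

Expect to change the pipeline. Forcing the mock down to 24 with a harsher cutoff would also remove scarce kelp bacteria, a cost its abundant members cannot show.

Strip PhiX and other non-16S reads before clustering and chimera checking. Discard OTUs totalling one or two reads, then provisionally those under 0.005% of all reads, about 150 here. An OTU unique to one swab would need 0.6% of that swab's reads, so even this conventional value may be harsh. Hide the shore labels, tabulate each sample's OTUs at several surrounding cutoffs, and lower yours if credible, locally abundant taxa drop out.

Verify all 24 members and align the extras to their references in segments. Mosaics are chimeras that ChimeraSlayer missed, while kelp sequences suggest contamination and help you gauge leakage. If a several-fold excess remains, follow up contamination and rerun with UPARSE, mothur or a denoiser, which usually leave far fewer false sequences.

Finally, rarefy equally and plot relative richness across cutoffs to see whether the shore effect holds.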